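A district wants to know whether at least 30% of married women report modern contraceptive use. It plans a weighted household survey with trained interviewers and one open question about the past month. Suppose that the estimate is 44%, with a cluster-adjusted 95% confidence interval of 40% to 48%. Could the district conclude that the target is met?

Sampling error is no obstacle, because the whole interval lies above the target.

The design does rely on volunteered answers, which can leave out things that people don't think to mention. Naming each contraceptive can uncover substantial modern use, sometimes doubling implant and injectable reports and rivalling the traditional gain. Findings are mixed, so anyone needing the size of that gain must check it locally.

To overturn this decision, however, the missing reports would have to lower the estimate. Prompts add methods to those already named, and a woman who has volunteered a modern method remains a modern user. The figure could only stay put or rise. The district should run the survey as planned and, on that result, declare the target met.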